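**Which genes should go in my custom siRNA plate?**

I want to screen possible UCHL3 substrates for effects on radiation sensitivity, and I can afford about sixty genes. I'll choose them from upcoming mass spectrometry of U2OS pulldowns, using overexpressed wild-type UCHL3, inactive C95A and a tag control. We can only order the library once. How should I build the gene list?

The usual first move is to take the highest C95A-to-wild-type ratios, but that would leave Ku80 off your plate. In U2OS cells, overexpressed wild type pulls down this in vitro substrate and C95A doesn't. Your screen cannot recover a gene you never ordered.

Instead, test each bait against the tag, starting at twofold enrichment and a 5% false discovery rate. Combine the hits and rank each by its better enrichment. Assay deubiquitylation separately before calling any a substrate. Order from that combined list, including proteins found only with wild type.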